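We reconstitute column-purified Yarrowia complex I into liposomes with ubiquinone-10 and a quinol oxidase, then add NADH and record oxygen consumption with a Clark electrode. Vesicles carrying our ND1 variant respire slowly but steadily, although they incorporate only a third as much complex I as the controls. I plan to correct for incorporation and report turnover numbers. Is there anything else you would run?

Yes, drive the vesicles with deamino-NADH. Your electrode also registers electrons from NDH2, an alternative dehydrogenase that can accompany complex I through purification in unpredictable amounts. With NADH, it makes inactive variants appear to respire and resist piericidin A, whereas it hardly uses deamino-NADH.

Record variant and wild-type traces with 200 µM deamino-NADH, then add 1 µM piericidin. Calculate turnover only if the variant clearly exceeds inhibited wild type. If it stays at that level throughout, report no detectable activity, because your incorporation correction would merely triple the background.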